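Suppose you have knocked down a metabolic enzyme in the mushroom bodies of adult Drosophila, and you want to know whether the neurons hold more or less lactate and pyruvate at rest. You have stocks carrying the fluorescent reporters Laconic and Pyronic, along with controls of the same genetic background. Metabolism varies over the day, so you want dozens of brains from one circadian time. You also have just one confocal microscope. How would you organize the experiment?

Most of you will say that the brains must be alive, because fixative lets metabolites escape and crosslinks the sensor. That sounds reasonable, but it commits you to a queue at the microscope while the circadian clock moves on. In fact, resting differences between genotypes remain detectable after brief cold fixation, possibly because the sensor's conformation is preserved. You can collect now and image afterward.

First, dissect both genotypes in PBS, keeping the delay before fixation short and equal. Second, fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes, choosing one duration for everything. Third, rinse and mount in a single medium. Fourth, excite the donor near 458 nm, collect the sensor's own donor and acceptor emission, and correct background by linear unmixing. Fifth, calculate R = YFP/CFP in each compartment and compare genotypes using one value per brain. Keep the lobes separate, or you may dilute a local effect.

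Watch the sign. Both sensors lose FRET on binding, so higher R means less metabolite.

Now make three checks. Bathe fresh brains in 40 mM lactate or plain PBS and process them like the samples. Lactate should lower Laconic R, and the shift relative to the scatter tells you how many brains you need. Without a shift, you cannot interpret a null. Next, measure a compartment where your enzyme is scarce, which should stay unchanged. Finally, run Pyronic in separate flies. The fluorophores are shared, so opposite shifts argue against a common artifact.

With lactate dehydrogenase knockdown, expect higher Laconic R and lower Pyronic R in the γ lobes, and no change in α. That suggests resting γ neurons make lactate.

The evidence is limited to adult mushroom bodies and to the direction of differences, so revalidate elsewhere. If slides wait overnight, keep them dark at 4°C alongside lactate controls. Concentrations are not established this way, and dynamics or flux still require live imaging.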